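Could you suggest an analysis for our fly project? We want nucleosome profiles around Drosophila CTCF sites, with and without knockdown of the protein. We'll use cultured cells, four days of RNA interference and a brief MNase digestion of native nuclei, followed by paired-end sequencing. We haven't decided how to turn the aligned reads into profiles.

The delicate step is inferring what protected each fragment from its length. Any single property can be shared, and then the species you want absorbs the signal of those you forgot. Water analysts can overestimate one form of microcystin because its isomers match it in mass and retention time.

In mammalian chromatin, bound CTCF sites can give fragments of about 122–137 bp, overlapping the customary 130–200 bp nucleosome range. If flies behave similarly, bound CTCF could be counted as central nucleosome signal in your controls, distorting the knockdown's effect. Even the mammalian findings are mixed, so treat this as something to test.

Plot length against midpoint distance from the motif in controls, and note where any central cluster ends. Try 162–188 bp for flanking nucleosomes and 122–137 bp for the centre, omitting the intervening 147 bp class, and adjust to your plot. Apply those limits to equally digested samples. Because the centre could include fragile nucleosomes, interpret it only with CTCF ChIP from both conditions and H3 ChIP at light and heavier digestion.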